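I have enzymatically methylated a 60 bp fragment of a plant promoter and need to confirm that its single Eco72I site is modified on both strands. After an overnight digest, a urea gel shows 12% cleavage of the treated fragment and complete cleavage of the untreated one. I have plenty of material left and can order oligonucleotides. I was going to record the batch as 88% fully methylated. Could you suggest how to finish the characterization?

A site methylated on one strand is only partly protected from Eco72I. At 1.8 units per pmol of duplex for 16 hours at 37 °C, expect unmethylated DNA to be completely cut, fully methylated DNA to resist, and roughly half of hemimethylated DNA to be cut, whichever strand is modified. Your intact band may therefore contain unfinished molecules, making 88% the best case. Neither a methyl group beside the cleaved bond nor a modest calculated enzyme excess lets you assume strong protection, so measure the response.

1. Order both strands with and without methylcytosine at the site, keeping your promoter's flanking sequence. Anneal unmethylated, top-methylated, bottom-methylated and fully methylated duplexes.
2. Digest all four, beginning with the conditions above. Adjust until the unmethylated duplex is completely cut while the fully methylated one is spared.
3. Determine h, the cut fraction of each hemimethylated duplex, on a 20% polyacrylamide gel with 8 M urea. This gel scores nicked strands as cut, so add a native gel if you need to establish double-strand cleavage.
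4. Digest your batch with the same units per site, buffer and time. Its cut fraction is approximately C = N + hH, where N is the unmethylated fraction and H the hemimethylated fraction. Incomplete methylation lies between C and C/h. If the two values of h differ, use the smaller for a cautious bound.
5. Confirm that MspJI cuts the batch and spares the unmethylated control. This supports the presence of methylation but cannot alone show that both strands carry it.

If C remains 0.12 and h is 0.5, record the batch as approximately 76% to 88% fully methylated. Use your own h in that calculation, since one half is a rough gel estimate with little evidence behind it. Recalibrate whenever you change the substrate, conditions or enzyme, even to one recognizing the same site.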